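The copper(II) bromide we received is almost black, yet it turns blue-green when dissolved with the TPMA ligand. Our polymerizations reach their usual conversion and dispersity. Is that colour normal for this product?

Yes, that is normal. Anhydrous copper(II) bromide is a grey-black crystalline solid that looks rather like iodine. Its colour comes from strong charge transfer absorption between bromide and copper. When it dissolves and TPMA binds, that absorption largely disappears from the visible range, leaving the much paler colour of the complex. The shade varies from yellow-green to blue with the solvent and bromide concentration, with water pushing it towards blue.

Since your conversion and dispersity are also unchanged, carry on using it as received. Keep the bottle tightly closed, preferably in a desiccator, because it takes up moisture, and weigh it with a plastic or glass spatula, as it corrodes steel.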